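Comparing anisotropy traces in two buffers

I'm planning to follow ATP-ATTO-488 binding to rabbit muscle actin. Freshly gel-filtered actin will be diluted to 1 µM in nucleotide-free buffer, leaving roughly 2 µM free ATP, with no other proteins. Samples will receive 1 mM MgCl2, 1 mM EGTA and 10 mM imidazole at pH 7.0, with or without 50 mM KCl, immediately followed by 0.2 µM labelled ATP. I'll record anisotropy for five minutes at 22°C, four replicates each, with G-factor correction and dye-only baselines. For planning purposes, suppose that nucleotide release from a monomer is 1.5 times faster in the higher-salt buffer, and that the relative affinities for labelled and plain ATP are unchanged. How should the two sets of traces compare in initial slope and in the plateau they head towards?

Anisotropy binding assays were developed for soluble partners that keep the same size and binding behaviour throughout a measurement. Actin could break that assumption, because KCl and magnesium promote filaments, which trap nucleotide and raise its anisotropy. A substantial fraction would have to polymerise within five minutes to matter. Although 1 µM exceeds the critical concentration in KCl, nucleation is very slow at this concentration, and fresh gel filtration removes seeds. Both samples should remain almost entirely monomeric.

Magnesium also replaces any bound calcium after mixing, which may round the earliest part of the traces. Both buffers receive the same magnesium and EGTA, so this is unlikely to overturn the comparison.

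Binding is limited by release of the resident ATP, after which labelled and plain ATP compete for the empty site. With concentrations and relative affinities unchanged, faster release speeds equilibration without moving the equilibrium.

The KCl traces should therefore rise about 1.5 times as steeply and head towards the same plateau, with roughly two-thirds the half-time. For equal nucleotide affinities, that plateau corresponds to about 30% of the analogue bound. If exchange is incomplete at five minutes, the KCl traces will still be higher, so fitted plateaus should be compared.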